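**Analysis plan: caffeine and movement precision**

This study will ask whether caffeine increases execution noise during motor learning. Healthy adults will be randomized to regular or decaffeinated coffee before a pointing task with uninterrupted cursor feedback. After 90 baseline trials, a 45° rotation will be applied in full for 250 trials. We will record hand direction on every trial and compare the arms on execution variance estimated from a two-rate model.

**Rationale.** Residual variance rises while healthy adults adapt to this rotation, and group-mean lag-one autocovariance rises when it starts abruptly. The latter suggests a planning source, because planning deviations survive into the following trial while execution deviations elicit a reverse correction. Where noise scales with the fast state, a constant fit with equal planning variances inflates execution variance. An effect of caffeine on planning could then be mistaken for an effect on our outcome.

**Model.** Both states will share a constant planning variance s². The fast state will receive an additional κ²(m² + P), with κ estimated. Its mean m and variance P will be projected using only the model and perturbation schedule, and never taken from movement-conditioned filter estimates. Provided this form is correct, it should remove roughly two-fifths of the error in execution variance, although planning variance will remain underestimated.

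**Estimation.** We will maximize the likelihood from a generalized Kalman filter in which execution noise affects both the measured direction and the state update. This is a practical choice, with no assurance of outperforming standard filtering. We will require agreement with a direct calculation from the full output covariance matrix. Any fitted fraction of discounted execution noise will be interpreted by arm only, given its unreliability in individuals.

**Diagnostics.** Residual variance and lag-one autocovariance will be calculated in 21-trial moving windows, averaged within each arm, and displayed with every model's predictions. These plots will accompany AIC, which discriminates poorly between scaled planning noise and error-dependent execution noise.

**Decision rule.** Constant noise will stand if it reproduces both time courses around onset. Rising variance with falling autocovariance will lead us to fit varying execution noise. If both rise, we will fit planning noise scaled by the fast state and by recent error, whose roles have yet to be disentangled, and claim a caffeine effect only if it holds under both.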